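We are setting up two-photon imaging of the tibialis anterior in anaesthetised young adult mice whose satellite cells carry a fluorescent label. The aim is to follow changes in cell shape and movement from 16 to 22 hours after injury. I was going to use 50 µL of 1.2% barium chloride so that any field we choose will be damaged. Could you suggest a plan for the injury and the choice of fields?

Use 10 µL, and find your damaged fields by inspection. Around 18 hours, a 50 µL injection leaves this muscle with far fewer detectable satellite cells than 10 µL does. Watching through a different microscope does not change the injury, so your films would draw on a severely reduced population.

1. Inject 10 µL of 1.2% barium chloride in sterile demineralised water, and prepare uninjured animals for identical imaging.
2. Classify each field as damaged or spared from the state of its fibres before tracking anything. A motionless cell in a spared patch may simply be unactivated.
3. Analyse the two classes separately, giving the number of cells per field as well as the percentage that move.
4. Afterwards, section the muscle at several levels to confirm coverage and count Pax7-positive cells. Expect about half the uninjured count even at this volume, and describe your tracks as the behaviour of the remaining cells.

If too little damage lies within reach of the objective, stay at 10 µL and try repositioning the needle first.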